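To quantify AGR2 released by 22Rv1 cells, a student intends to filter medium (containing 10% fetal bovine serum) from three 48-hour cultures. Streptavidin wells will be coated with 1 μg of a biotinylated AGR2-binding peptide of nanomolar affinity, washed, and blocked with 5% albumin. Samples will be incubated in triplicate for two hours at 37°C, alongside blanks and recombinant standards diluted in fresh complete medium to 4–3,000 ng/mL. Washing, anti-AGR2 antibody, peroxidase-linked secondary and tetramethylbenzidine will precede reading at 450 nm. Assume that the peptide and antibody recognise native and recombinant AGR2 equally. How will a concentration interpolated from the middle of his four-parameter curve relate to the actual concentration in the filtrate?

The serum is the obvious competitor, since it supplies roughly 4 mg/mL of protein against perhaps 100 ng/mL of AGR2 at mid-curve. But his blanks and standards contain the same serum, so its background and any masking are built into the calibration. It might raise the detection limit, but to bias a mid-curve reading, spent medium would have to interfere substantially differently from fresh. Cells add little protein relative to the serum in 48 hours, and ordinary acidification is unlikely to change capture much.

Free biotin is also worth sizing up. If he uses RPMI, it contains about 0.8 μM, or 80 pmol in an assumed 100 μL, which could compete seriously if added together with the peptide. Here the peptide is bound first, so biotin can only replace what dissociates. That takes many hours even at 37°C, and any modest loss over two hours will be similar in standards and samples.

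As for capacity, 1 μg of peptide is roughly 300–500 pmol, enough to fill a typical well's roughly 5–100 pmol of sites. AGR2 is about 18 kDa, so 100 ng/mL is around 5 nM, or 0.5 pmol per well, while the top standard supplies about 17 pmol. The top of the curve may flatten as capture or colour development saturates, but mid-curve there should be sites to spare. Capture need not be complete or reach equilibrium, because equal concentrations get the same time and temperature and are recognised equally.

His mid-curve value should therefore closely match the actual AGR2 concentration in the filtrate, within ordinary immunoassay error of roughly 10–20%, with no substantial bias expected in either direction. He needs no correction beyond any dilution factor, and samples near the upper plateau should be diluted in complete medium and reassayed.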